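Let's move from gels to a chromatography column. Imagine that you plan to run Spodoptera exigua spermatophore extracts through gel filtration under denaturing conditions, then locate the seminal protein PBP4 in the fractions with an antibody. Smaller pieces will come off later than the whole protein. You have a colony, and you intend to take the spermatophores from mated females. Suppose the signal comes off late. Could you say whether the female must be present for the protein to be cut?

Notice where those spermatophores formed: inside her, where either sex could do the cutting. So remove her gently five minutes into mating, and leave the male alive. In this species he finishes the spermatophore outside her, and you collect it afterwards. PBP4 is cleaved even there, most probably by a protease he supplies. This material is known to work on immunoblots, while your column is an extension, so blot a portion too. Then run virgin male accessory glands as your before-transfer profile, and compare his finished spermatophore against that.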